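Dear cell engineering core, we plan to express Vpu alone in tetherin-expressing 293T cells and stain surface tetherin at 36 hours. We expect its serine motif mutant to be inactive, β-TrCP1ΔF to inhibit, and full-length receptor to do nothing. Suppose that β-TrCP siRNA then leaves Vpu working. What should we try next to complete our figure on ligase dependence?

Your supporting evidence would all concern access to one motif. A motif that is broken or masked may lose every partner at once, so neither treatment tells you whose absence mattered. The serine mutant and ΔF would thus show only motif dependence, even with that inert control, and your figure would claim too much.

Nor should you swing to independence. Vpu's activity against tetherin can outlast siRNA, although knockout can remove nearly all the motif-dependent part. Results vary between labs for unknown reasons, so your line needs its own test.

We suggest ordering a β-TrCP1/β-TrCP2 double knockout and a β-TrCP2 add-back. Assay both Vpu forms in each, normalised to the same line without Vpu. A wild-type advantage that persists after knockout supports a ligase-independent role. One that vanishes, then returns with add-back, justifies putting ligase dependence in the figure's title.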